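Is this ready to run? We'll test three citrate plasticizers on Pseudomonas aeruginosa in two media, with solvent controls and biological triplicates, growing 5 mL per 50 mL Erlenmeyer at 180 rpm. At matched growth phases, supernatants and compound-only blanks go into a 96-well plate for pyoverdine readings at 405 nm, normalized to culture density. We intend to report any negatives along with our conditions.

Both media funnel into a single microplate, and a step common to all the samples is where I look for an error that replication would miss. Pyoverdine screens in plates can indeed come out uniformly negative for compounds that inhibit production in flasks, perhaps because poorly oxygenated controls are already making less.

For that to happen, however, the bacteria have to make their pigment in the wells. Yours make it in shaken flasks at a tenth of capacity, the very conditions recommended for revealing such effects. By the time the supernatant reaches the plate, production is over and the well is just a cuvette.

Go ahead as written. Give each treated-to-control ratio with its confidence interval, and report no substantial effect in your conditions wherever the interval rules out a meaningful change.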